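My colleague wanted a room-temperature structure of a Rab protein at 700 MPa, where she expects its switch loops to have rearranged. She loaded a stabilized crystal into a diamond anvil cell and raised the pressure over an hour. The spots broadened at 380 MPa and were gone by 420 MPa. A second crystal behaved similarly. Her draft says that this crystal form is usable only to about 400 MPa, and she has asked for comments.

The attempt locates where a continuous ramp fails, but the crystals may be usable far higher. If the loops switch near 420 MPa, quick compression could leave neighboring molecules in different conformations and destroy long-range order. Switching together is thought to take much longer.

Before claiming a limit, she should give a fresh crystal a night well below that pressure. Two-thirds of the threshold, or 280 MPa, is a sensible first guess, provided cell volume is still falling linearly there. She should leave it for 12–16 hours and continue even if the spots fade somewhat. In the morning she should remeasure the pressure, go up to 700 MPa, and collect when both pressure and unit cell have stopped drifting. She should not count on creeping through 420 MPa or on recovery at the target, since neither is known to replace the earlier wait.

This remedy rests on one protein in one crystal form. If it fails, another crystal deserves a longer hold or a different holding pressure, although waiting is unlikely to overcome unfolding or incompatible packing.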